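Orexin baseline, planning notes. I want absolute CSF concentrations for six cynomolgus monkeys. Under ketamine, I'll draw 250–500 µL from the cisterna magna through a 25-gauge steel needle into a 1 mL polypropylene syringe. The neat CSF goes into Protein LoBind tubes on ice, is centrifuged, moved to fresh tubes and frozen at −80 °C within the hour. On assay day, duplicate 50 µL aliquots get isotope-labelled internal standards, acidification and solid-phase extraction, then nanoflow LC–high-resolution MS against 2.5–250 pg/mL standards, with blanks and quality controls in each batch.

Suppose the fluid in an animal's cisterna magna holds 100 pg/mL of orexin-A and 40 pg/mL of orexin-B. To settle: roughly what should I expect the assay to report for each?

Your internal standards correct for what happens after they are added, including extraction losses and ion suppression. Before then, the CSF meets a steel needle, an ordinary polypropylene syringe with its plunger seal, pipette tips and two tubes, and goes through a freeze and thaw.

Both orexins are amphipathic, positively charged peptides that tend to stick to such surfaces, and CSF has less than a hundredth of plasma's protein to compete for the sites. A 250 µL draw holds only 25 pg of orexin-A and 10 pg of orexin-B, yet touches several square centimetres of material. Adsorbing just a few picograms per square centimetre would remove much of it. LoBind tubes reduce this without abolishing it, and do nothing for the syringe. Each transfer offers fresh surface, and acidifying a withdrawn aliquot cannot recover peptide left in the storage tube. Quality controls could pass throughout unless they had followed the same route.

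Proteolysis or oxidation could also remove signal, particularly for orexin-B, which is linear and has a C-terminal methionine, whereas orexin-A has blocked ends and two disulfides. With clean taps kept on ice and frozen within an hour, I would expect this to be the smaller loss.

Expect both results to be substantially low and variable. As a rough estimate, you might recover half or less, meaning up to about 50 pg/mL of orexin-A and 20 pg/mL of orexin-B, with poor recoveries pushing orexin-B towards your lowest standard. The actual losses need measuring and may differ enough to distort the ratio. Dispense the CSF immediately into tubes containing an anti-adsorptive additive, such as Tween 80 at about 0.01% final, after checking compatibility with your extraction and LC–MS. Acidify once the cells are removed, and minimise transfers. Then pass CSF spiked at these concentrations through the whole procedure, including needle and syringe, adding labelled standards at collection or on assay day to locate any remaining loss.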